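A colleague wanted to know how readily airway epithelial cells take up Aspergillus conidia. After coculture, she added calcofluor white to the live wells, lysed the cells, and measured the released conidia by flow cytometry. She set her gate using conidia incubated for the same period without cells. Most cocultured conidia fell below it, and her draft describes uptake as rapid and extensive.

Her conclusion does not yet follow. Epithelial cells can leave conidia poorly stainable without engulfing them, so her dim fraction may consist largely of external conidia. Matching incubation times cannot reproduce an effect that requires cells.

She should repeat the experiment with prelabeled conidia, fix the cultures, outline the membranes with fluorescent wheat germ agglutinin, and take confocal z-stacks through entire cells. Only conidia wholly enclosed in orthogonal views qualify as internal. The draft should report these as a percentage of all cell-associated conidia.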